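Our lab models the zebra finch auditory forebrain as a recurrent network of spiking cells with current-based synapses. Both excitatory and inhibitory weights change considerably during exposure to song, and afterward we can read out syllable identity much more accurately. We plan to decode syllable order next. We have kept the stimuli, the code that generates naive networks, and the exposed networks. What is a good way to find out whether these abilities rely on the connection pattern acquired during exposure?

Exposure may have helped mainly by shifting the balance of excitation and inhibition, so see how far that shift gets a naive network. Simply scrambling the exposed weights can leave some cells badly under-inhibited, which exaggerates the value of learning.

Measure balance as the inhibitory-to-excitatory ratio of mean charge per spike. Generate naive networks with your original code and multiply their inhibition by the exposed ratio divided by the naive ratio. Because your excitation changed too, also try scaling each connection type to its exposed mean. Leave learning off and play the same songs.

Before decoding, compare spike rates, interval variability, correlations and leading principal component variance with the exposed networks. Resolve any mismatch by sweeping the ratio, judging by activity alone.

Then refit every decoder and calculate (exposed − scaled)/(exposed − naive) from held-out accuracies, with uncertainty over seeds. A small value means a suitable firing regime is enough, however badly scrambled networks do.

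Calculate this separately for syllable order. Support for balance being sufficient comes from simple classification, and sequence memory may depend more on learned connections.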